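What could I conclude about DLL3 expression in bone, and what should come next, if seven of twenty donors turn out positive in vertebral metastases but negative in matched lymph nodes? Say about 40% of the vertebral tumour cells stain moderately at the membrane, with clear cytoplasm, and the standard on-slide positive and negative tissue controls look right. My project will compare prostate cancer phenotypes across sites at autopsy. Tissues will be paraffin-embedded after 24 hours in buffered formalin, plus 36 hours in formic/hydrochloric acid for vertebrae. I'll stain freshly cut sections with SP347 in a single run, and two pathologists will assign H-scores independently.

The pathologists will register brown deposit where SP347 has bound to processed tissue. To read that as DLL3 enrichment in bone, the deposit must reflect antibody binding, the binding must be to DLL3, and the difference must come from anatomical site.

A single run of freshly cut sections removes batch variation and slide ageing, while matching removes differences between donors. Independent scoring guards against one reader's habits, although both could faithfully score the same artefact.

What else separates vertebra from node? Every vertebra spends 36 hours in strong acid, and no node does. Acid commonly destroys epitopes, so it is tempting to argue that bone stained despite a handicap and the result is conservative. But that assumes acid can only subtract signal. It also alters proteins and tissue charge, and could expose a cross-reacting epitope or unmask DLL3 that stays hidden in nodes. Standard controls, which have not been through that acid, cannot exclude either possibility.

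Does the pattern settle it? Membrane staining looks persuasive for a surface target, but much DLL3 resides in the Golgi and vesicles, so genuine staining usually includes a granular cytoplasmic component. A rim around clear cytoplasm is a reason for caution, though no proof of artefact. Nor do thirteen other donors provide a control, since a cross-reacting protein could itself vary between tumours.

The missing comparison is the same tumour with and without acid, and it is easiest to arrange at collection. Split each nodal metastasis, put one half through the full vertebral protocol, and stain both halves in the planned run. If the treated halves acquire membrane staining, processing can explain the contrast, and the site comparison should move to EDTA-treated tissue from both sites. If they stay negative, particularly in those seven donors, an acid artefact becomes much less likely and you can reasonably report greater DLL3 immunoreactivity in their bone metastases.

Add the split nodes before collecting. Without them, you could conclude only that decalcified vertebral tumour stained in seven donors, leaving bone-specific expression unestablished.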